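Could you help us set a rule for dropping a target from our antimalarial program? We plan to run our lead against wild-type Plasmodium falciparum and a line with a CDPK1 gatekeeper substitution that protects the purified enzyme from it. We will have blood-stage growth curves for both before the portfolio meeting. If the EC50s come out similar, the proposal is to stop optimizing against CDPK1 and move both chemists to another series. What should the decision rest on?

Dropping CDPK1 on matching curves would treat inhibitor binding as the only difference between your lines. A gatekeeper change can also halve this enzyme's activity, leaving parasites that grow normally and are equally or slightly more sensitive. You could abandon a target on a confounded comparison.

Bring four measurements to the meeting. Most important is phosphorylation of a separate substrate by each purified kinase, divided by enzyme amount, because autophosphorylation can survive a severe defect. Next, obtain EC50s for two independent mutant clones beside wild type, to expose any clonal quirk. Add an unrelated antimalarial to reveal general changes in susceptibility. Finally, measure whether your lead inhibits CDPK1 inside treated parasites.

If the mutant is weak and the parasites are unprotected, also test the lead against PKG, a possible but unproven backup.

Keep the chemists on CDPK1 if both clones show strong resistance specific to your lead. Redirect them if both stop growing at doses that leave mutant CDPK1 working, with the unrelated drug unchanged. If the controls disagree, postpone the reassignment and resolve that first.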